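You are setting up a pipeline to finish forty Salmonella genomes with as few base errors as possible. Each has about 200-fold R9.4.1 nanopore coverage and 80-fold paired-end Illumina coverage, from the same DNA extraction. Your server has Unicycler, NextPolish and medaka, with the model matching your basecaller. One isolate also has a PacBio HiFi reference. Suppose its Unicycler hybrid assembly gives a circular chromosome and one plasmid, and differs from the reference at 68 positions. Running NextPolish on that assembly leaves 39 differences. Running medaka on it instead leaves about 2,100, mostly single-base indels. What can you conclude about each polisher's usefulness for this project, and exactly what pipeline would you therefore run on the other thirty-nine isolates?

Start with what each polisher received. Unicycler builds mostly from Illumina sequence, so its assembly was already very accurate. NextPolish reduced 68 differences to 39, while medaka raised them to about 2,100. The tempting conclusion is to keep NextPolish and discard medaka.

How could that choice leave you with more errors than necessary? Medaka recalculates the consensus from nanopore reads, bringing in the homopolymer indels typical of R9.4.1. The total tells us it is a poor final step, but hides whether it also repaired any original mistakes. It could have fixed thirty while adding two thousand.

That matters because the two kinds of error are not equally repairable. Scattered single-base indels are just what 80-fold Illumina coverage corrects well. The 39 survivors probably lie largely in repeats, such as ribosomal operons, where short reads cannot tell copies apart. Long reads anchored in the flanking sequence can. Medaka may therefore exchange a few stubborn errors for many easy ones, and you have not yet tried NextPolish after it.

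Other explanations look weaker. The model matches the basecaller, coverage is ample, and the shared extraction makes real differences between the two read sets unlikely. The HiFi reference may contain a few errors, but hardly thousands. The serious remaining risk is that some new indels will survive short-read polishing, especially within repeats. However, where repeat copies share the same homopolymer, even a read from the wrong copy supplies the right correction.

I would run Unicycler, then medaka once, then two rounds of NextPolish with the Illumina reads. Before launching the thirty-nine, put the reference isolate through that exact pipeline, and retain medaka only if the final count falls below 39. I am confident that NextPolish helps and that medaka should never come last. That the combination will win is an expectation I hold with moderate confidence, and this one short run will test it.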